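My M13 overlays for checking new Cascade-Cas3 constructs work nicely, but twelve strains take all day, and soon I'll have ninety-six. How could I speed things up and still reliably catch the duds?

First check that your overlays lose protection without Cas3. Type I-F Cascade alone can suppress M13, letting Cas3 duds pass, and other subtypes need checking. If protection persists, transform in 96-well format with multicopy target and non-target plasmids and spot dilutions on selective, inducing plates. Score against Cascade alone, which can partly interfere there too.

If protection needs Cas3, flip the assay and spot the strains onto phage. I'd use an M13 carrying an antibiotic marker, such as M13KO7, provided it contains your protospacer and PAM and your strains are kanamycin sensitive. Duds then show up as growth.

Grow and induce cultures in a deep-well block at 37 degrees, infect at mid-log for 30 minutes, and multichannel 5 microlitres of tenfold dilutions onto inducing plates with and without kanamycin. Include active, dead Cas3 and non-targeting controls, and validate on your twelve known strains first.

Maintain selection for F, because cells without pili look perfectly protected. Run duplicates and confirm borderline strains and keepers by overlay.

If marked phage won't suit, pour mini overlays in six-well plates and spot two or three phage dilutions per well.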